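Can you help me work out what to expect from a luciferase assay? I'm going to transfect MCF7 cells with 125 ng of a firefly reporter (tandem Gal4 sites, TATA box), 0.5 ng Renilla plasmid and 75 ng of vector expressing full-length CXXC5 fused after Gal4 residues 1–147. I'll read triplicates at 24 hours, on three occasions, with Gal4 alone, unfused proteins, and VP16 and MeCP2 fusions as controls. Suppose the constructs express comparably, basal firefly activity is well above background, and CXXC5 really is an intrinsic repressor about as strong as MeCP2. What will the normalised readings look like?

I start with what the light reports. Firefly activity follows transcription from the TATA promoter, and dividing by Renilla corrects for transfection. A repressor tethered at the Gal4 sites should lower that ratio, and since basal activity is well above background, there is room to see a fall.

Could the fusion hide repression by failing to bind? Comparable expression does not prove occupancy, and a fusion that never reached the promoter would look inactive. But Gal4 residues 1–147 form a self-contained module with DNA binding, dimerisation and nuclear localisation functions, and it tolerates a wide range of partners at its C terminus. CXXC5 would have to remove most occupancy across several tandem sites. Nothing here suggests that it would, so I regard this as unlikely.

Could something else move the ratio? CXXC5 binds unmethylated CpG, which is plentiful in plasmids, so it might affect either reporter without tethering, or draw some fusion away from the Gal4 sites. However, Gal4 binds its sites much more specifically and tightly than a CXXC domain binds a lone CpG. The unfused CXXC5 control and the raw Renilla values would expose a substantial general effect. If CXXC5 had no intrinsic activity, I would expect its fusion to read about the same as Gal4 alone.

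Under your assumptions, then, I expect clear repression. With Gal4 alone set to 1, Gal4–CXXC5 should fall to about the same level as Gal4–MeCP2, perhaps 0.2–0.5 as a rough estimate. The unfused proteins should stay near 1, and Gal4–VP16 should rise far above it, probably by tens of times or more. Renilla should be broadly similar between conditions, with the differences coming mainly from firefly.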